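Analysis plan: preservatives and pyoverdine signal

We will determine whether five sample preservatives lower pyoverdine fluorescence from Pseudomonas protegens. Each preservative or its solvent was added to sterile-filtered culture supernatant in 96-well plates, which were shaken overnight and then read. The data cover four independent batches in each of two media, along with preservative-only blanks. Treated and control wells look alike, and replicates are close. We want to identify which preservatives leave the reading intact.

Most analysts would simply compare treated wells with solvent wells, and that is correct here. Retesting in aerated flasks matters when bacteria make pyoverdine inside wells, where oxygen shortage may obscure reduced synthesis. These wells contained filtered supernatant, so there was no synthesis to restrict. We will subtract blanks and calculate treated-to-control ratios for each medium, with confidence intervals across batches. A preservative will pass for overnight use if its intervals lie within our chosen tolerance of 0.90 to 1.10.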